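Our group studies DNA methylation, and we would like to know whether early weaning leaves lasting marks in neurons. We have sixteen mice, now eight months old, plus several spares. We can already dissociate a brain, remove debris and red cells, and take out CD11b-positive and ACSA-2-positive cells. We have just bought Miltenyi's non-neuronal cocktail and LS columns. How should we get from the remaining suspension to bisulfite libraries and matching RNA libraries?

Use the spares to find out what your column lets through. The cocktail can reach at least 90% purity, but it sometimes leaves endothelial cells or oligodendrocytes. These have their own methylation patterns, so a shift in their numbers could resemble an effect of weaning.

1. Prepare ice-cold DPBS with calcium, magnesium and 0.5% BSA.
2. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C, and resuspend them in 80 µL.
3. Mix in 20 µL of cocktail and leave for 5 minutes at 2–8°C.
4. Without washing, add 20 µL of anti-biotin MicroBeads and leave for 12 minutes at 2–8°C.
5. Make up to 500 µL and apply to a rinsed LS column in the magnet. Keep the flow-through and two 1 mL washes.
6. Count the cells and quantify DNA and RNA. You might recover only a few tens of thousands of cells, or well over ten times that.
7. Run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

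Let those markers decide the final protocol. For lingering oligodendrocytes, try anti-O4 MicroBead depletion before the cocktail. For lingering endothelium, add 10 µL of CD31 MicroBeads at step 4. These do not target pericytes.

Outcomes are mixed across laboratories, and the CD31 benefit is poorly quantified. Test it by splitting a suspension, pooled if necessary, and adding the beads to only one half. Ct(Cldn5) − Ct(Map2) should increase, with each cycle indicating roughly half as much relative endothelial signal. If contamination remains, titrate the beads while tracking neuronal recovery.

Finally, match both library kits to your yields. Below about 100 ng of RNA, use a single low-input method throughout. If you need neuronal subtypes faithfully represented, consider sorted nuclei instead.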